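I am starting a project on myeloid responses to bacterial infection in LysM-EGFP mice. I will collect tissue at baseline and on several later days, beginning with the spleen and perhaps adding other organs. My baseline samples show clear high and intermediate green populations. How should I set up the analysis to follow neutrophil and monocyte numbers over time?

Validate brightness against surface markers in every condition before reusing your baseline gates. The reporter measures lysozyme promoter activity, which can shift as cells mature or activate. In established splenic Listeria infection, expect neutrophils and inflammatory monocytes to be about equally green, so resting gates miscount them. Support for this is narrow, and other organs or infections may behave differently.

For each tissue, dose and day, acquire infected and healthy samples with the same cytometer settings. Select CD11b-positive cells without consulting EGFP. Take Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as monocytes.

Calculate the ratio of their median EGFP values in each animal. Then normalize their identically binned histograms to a total of one and sum the lower value in each bin to obtain the overlap. Healthy samples should separate. If infected samples merge while the antibody gates stay distinct, the change is probably biological.

Wherever that happens, take subset counts from the antibody gates, and pool any EGFP-only measurements as myelomonocytic cells.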